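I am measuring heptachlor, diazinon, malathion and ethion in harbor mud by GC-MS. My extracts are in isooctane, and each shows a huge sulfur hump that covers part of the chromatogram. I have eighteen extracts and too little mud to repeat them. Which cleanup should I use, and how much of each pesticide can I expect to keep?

Choose coarse copper granules, 10–40 mesh. Activate them with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Add portions until fresh copper stays bright, and refrigerate overnight. Expect to keep roughly 85–90% of all four pesticides in solvent.

The familiar warning that copper destroys them concerns fine powder. Switching to tetrabutylammonium sulfite because of it adds work without being gentler overall. Evidence is limited to clean solvent, so first check recovery and sulfur removal in a spiked portion of your extract, subtracting native pesticide.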